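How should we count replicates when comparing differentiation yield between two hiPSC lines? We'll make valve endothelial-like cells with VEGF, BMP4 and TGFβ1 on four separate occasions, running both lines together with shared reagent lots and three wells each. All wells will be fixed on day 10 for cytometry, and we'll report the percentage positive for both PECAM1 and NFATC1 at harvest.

Confounding by batch is the familiar danger, but running the lines together takes care of it. The other thing to examine is your use of markers to score success, since they exaggerate it when cells have more to accomplish afterwards. Cultures from this recipe can stain well and then become mesenchymal by day 16, probably through BMP4 and TGFβ1. That varies between labs, so anyone needing lasting controls should check them at the endpoint and consider VEGF alone.

The error needs a later outcome for the stain to stand in for, and you have none. Day-10 marker yield is itself your question. Keep the recipe, average each line's three wells within each run, and analyse the four paired differences, reporting their mean and confidence interval as the difference in day-10 yield.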